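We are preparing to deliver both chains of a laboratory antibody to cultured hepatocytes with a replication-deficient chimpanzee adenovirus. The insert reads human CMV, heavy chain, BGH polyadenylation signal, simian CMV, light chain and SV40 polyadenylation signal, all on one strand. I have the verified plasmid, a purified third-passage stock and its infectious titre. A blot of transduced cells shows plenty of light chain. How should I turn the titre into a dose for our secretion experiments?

Your titre could greatly overstate the heavy chain dose. Human and simian CMV are only about 61% identical, yet they can recombine during amplification and nearly eliminate the gene between them by passage three. Different polyadenylation signals do not prevent this. Deleted virus remains infectious and can still make light chain, while the plasmid stays correct. Until you have tested the stock, assume that complete genomes may be a small minority.

1. Draw the expected deletion product, in which a single hybrid promoter sits directly before the light chain gene.

2. Select digests that distinguish this map from the full genome. Include one that puts the heavy chain gene on a fragment of its own.

3. Extract DNA from the purified stock you will use, and run its digests next to those of the plasmid. Look for extra bands and a heavy chain fragment that is weak relative to backbone fragments.

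4. Count heavy chain and backbone copies in both samples by quantitative or digital PCR. Calculate retained fraction = (heavy chain/backbone in virus) ÷ (heavy chain/backbone in plasmid). Multiplying your genome dose by this fraction gives the most intact genomes you could be delivering, since a genome can carry the amplicon and still be rearranged elsewhere.

5. If deletion is substantial, rebuild with human CMV on one chain and human EF1α on the other, retaining separate types of polyadenylation signal. This change matters most. Accept some loss of expression, because another diverged CMV promoter would offer no assurance of stability. Mixing two single-chain vectors suits you less well, as each cell needs both chains.

6. Repeat the digests and PCR on the replacement at its working passage.

The evidence for this promoter pair is qualitative and limited, and losses may depend on the transgene. Base the dose on your own measurements, including after the switch to EF1α.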